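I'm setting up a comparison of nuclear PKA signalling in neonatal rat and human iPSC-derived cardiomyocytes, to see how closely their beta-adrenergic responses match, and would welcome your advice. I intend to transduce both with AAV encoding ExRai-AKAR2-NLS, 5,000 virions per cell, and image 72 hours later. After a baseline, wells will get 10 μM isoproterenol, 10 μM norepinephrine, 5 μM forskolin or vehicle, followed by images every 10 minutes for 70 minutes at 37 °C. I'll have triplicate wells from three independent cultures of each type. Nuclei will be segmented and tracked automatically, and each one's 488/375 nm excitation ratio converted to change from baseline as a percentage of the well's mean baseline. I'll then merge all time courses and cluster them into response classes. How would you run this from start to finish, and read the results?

The ten-minute interval stands out, since cytosolic PKA responses can peak within a minute or two. Your sensor is nuclear, though, where activity generally builds over minutes to tens of minutes as catalytic subunits enter. With saturating agonists left on, seven time points should capture the size and persistence of the response. You would only need faster imaging to compare onset rates, so I would keep your schedule.

Plate both types at similar density, confirm nuclear sensor expression at 72 hours, and equilibrate them in the same imaging medium. Take two or three baseline images, prepare the catecholamines fresh, and keep exposures constant. Subtract background in each channel before calculating ratios, and exclude dim, saturated or mistracked nuclei by rules fixed beforehand. A final troponin stain will let you exclude non-myocytes.

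Cluster the merged traces without their labels, check that the classes survive resampling, and use vehicle traces to define non-response. Then calculate the fraction of nuclei in each class for every well, and average within cultures, giving three independent replicates per cell type.

Isoproterenol is your cleanest beta-adrenergic comparison, since norepinephrine also engages alpha receptors. Forskolin bypasses the receptors, so matching forskolin responses with differing isoproterenol responses would point to receptors or their coupling, while differences in both would suggest something downstream. Similar class proportions and time courses across cultures would support a close match in nuclear PKA signalling at these doses.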